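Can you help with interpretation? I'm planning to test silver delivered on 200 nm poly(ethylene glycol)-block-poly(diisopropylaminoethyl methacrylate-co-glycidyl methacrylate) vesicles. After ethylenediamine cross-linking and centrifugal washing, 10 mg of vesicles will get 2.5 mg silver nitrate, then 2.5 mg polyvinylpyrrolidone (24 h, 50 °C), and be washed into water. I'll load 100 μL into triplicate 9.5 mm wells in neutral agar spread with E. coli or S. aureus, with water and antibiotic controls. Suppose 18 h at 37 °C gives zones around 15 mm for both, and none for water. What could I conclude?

The main alternative to consider is the carrier, since protonated amines can damage bacterial membranes and your water control doesn't test that. However, a 15 mm zone around a 9.5 mm well requires activity almost 3 mm beyond the edge. A 200 nm vesicle diffuses roughly 0.6 mm in 18 h even in water, less in agar, and the lawn is established within the first several hours. Cross-linking limits the escape of free chains, and the diisopropylamino groups are mostly uncharged at neutral pH. The polymer could act at the rim, but is very unlikely to clear that distance.

Silver ions can diffuse several millimetres in those first hours, although chloride and proteins will hold them back. You start with about 1.6 mg of silver, so resuspending in 1 to 10 mL gives at most roughly 16 to 160 μg per well. The zone contains about 0.7 mL of agar, where inhibition needs roughly a few to ten micrograms. Partial retention and release could supply that. Leftover ethylenediamine is also mobile, but would need roughly millimolar levels in the agar, which is implausible after two washing stages.

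You could reasonably conclude that the preparation inhibits both organisms under these conditions, most likely by supplying diffusible silver. Silver-free vesicles would confirm the attribution, and I would expect little or no zone from them. The result wouldn't establish killing, sustained release or an advantage over silver nitrate, and zone sizes won't rank its potency against the antibiotic, which diffuses differently.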